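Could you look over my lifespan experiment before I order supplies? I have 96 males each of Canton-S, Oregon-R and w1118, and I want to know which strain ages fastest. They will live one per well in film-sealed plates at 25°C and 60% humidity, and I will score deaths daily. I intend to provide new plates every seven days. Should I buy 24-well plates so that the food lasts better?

Buy 96-well plates, and enough to change them every 2–3 days. Sealed wells tend to get too wet, and condensed droplets seem to matter more than food drying out. Some strains cope for a week while others die prematurely, which would distort your ageing ranks. Frequent changes help the vulnerable strains, but 24-well plates will not and could cost you older flies. Put all three strains on a Monday, Wednesday and Friday rota. Since droplets are only the likely culprit, log them at every transfer, along with any stuck bodies.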